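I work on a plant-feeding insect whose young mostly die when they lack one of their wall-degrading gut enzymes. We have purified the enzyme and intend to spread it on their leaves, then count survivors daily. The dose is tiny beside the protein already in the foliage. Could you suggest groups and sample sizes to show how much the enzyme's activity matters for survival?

Use vehicle, active enzyme, heat-inactivated enzyme and the same mass of an unrelated protein, all in one wetting agent. Expect the last two to give partial rescue. Much of the foliage protein is behind walls your insects cannot easily open, so a tiny exposed dose may add substantially to what they absorb. A comparison with vehicle alone would credit that nourishment to catalysis.

This expectation drives the sample size. Place the protein controls halfway between your expected vehicle and active-enzyme survival. For each adjacent pair of proportions, calculate n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group, which gives 80% power at two-sided α = 0.05, and take the larger answer. Halving the gap roughly quadruples the animals needed. For cages of m animals with correlation ρ, multiply by 1 + (m−1)ρ. The halfway figure rests on little evidence, so try values on either side and run a pilot if possible.

Assay both enzyme preparations, then fit a Cox model allowing for cages. Report active versus inactivated enzyme as the catalytic benefit, and unrelated protein versus vehicle as the protein benefit.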